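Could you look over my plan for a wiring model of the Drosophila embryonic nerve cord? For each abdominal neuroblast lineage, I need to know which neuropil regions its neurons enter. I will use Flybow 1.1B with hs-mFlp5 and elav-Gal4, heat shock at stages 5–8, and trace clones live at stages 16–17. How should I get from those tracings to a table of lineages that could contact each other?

Fix the sampling first, or your table will lack about a fifth of the lineages. That shock rarely labels the late-delaminating NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. To obtain them, age a separate one-hour egg collection for 6 more hours at 25°C, to stage 11, and shock it once at 37°C for 28 minutes. With either timing, early neuroblasts' clones usually omit their first-born neurons, so take those projections from DiI reference lineages. Then score neuropil overlap using both cohorts and the references together.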